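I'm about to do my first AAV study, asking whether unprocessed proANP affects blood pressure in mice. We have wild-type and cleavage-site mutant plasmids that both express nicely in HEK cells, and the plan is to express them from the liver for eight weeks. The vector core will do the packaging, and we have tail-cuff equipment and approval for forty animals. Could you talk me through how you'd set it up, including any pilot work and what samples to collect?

I'd use AAV8 with a liver-specific promoter such as TBG, comparing wild type, mutant and a noncoding control vector. First, check that the mutant resists cleavage by coexpressing corin in HEK cells, since expression alone doesn't test that. Liver has different proteases and might cut elsewhere, so also scan the whole precursor for backup sites such as Arg-X-X-Arg, and confirm resistance in the pilot mice. Corin is mainly cardiac, so liver-made wild type may also circulate largely unprocessed, and you'll need to measure both forms.

- Give the core constructs with the signal peptide retained, check the ITRs, and have all three vectors titred together.
- Use ten mice for a pilot: two controls, plus two per construct at each of 1e10 and 1e11 genome copies per mouse, by tail vein. Bleed at two and four weeks, then choose doses giving similar circulating levels.
- Keep thirty for the main study, ten per group, using C57BL/6 mice aged eight to ten weeks. One sex reduces variability but narrows the conclusion, and males transduce better. Randomise within cages and blind the measurements.
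- Train mice to the cuff for five days, then record baseline and weeks two, four, six and eight. Average about three days per time point, keeping the operator, warming and time of day constant. Make week eight pressure, adjusted for baseline, your primary outcome.
- Collect blood at baseline, week four and termination, always after pressure readings. Use chilled EDTA tubes with aprotinin, spin promptly and freeze aliquots.
- At the end, take liver for vector copies, transcript and histology, weigh the heart, and freeze heart and kidney. Measure plasma ALT, plus plasma or urinary cGMP as a readout of receptor activation.

Sort out the assay during the pilot. Many ANP ELISAs can't distinguish precursor from products, so confirm size by immunoprecipitation and blotting, and check that the antibody recognises your mutant. Use plasma, since liver lysate can miss cleavage during or after secretion. If the mutant raises mature-sized ANP above control levels, revise the construct before the main study, because that peptide could account for any fall in pressure.

Ten per group will only reliably detect differences of roughly 10 to 15 mmHg by tail cuff. If you expect less, borrow telemetry or drop wild type to enlarge the other two groups.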